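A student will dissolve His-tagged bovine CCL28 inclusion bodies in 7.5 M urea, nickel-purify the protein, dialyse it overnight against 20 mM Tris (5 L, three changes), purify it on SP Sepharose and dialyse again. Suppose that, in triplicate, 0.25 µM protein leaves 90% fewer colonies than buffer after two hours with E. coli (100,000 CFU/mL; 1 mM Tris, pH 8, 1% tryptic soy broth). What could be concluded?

A 90% fall in colonies is a one-log reduction, produced here by roughly 3 to 4 µg/mL of protein. The main question is whether something accompanying CCL28 could account for it.

Residual urea is a poor candidate. Harming E. coli within two hours would take concentrations of the order of hundreds of millimolar or more. Even assuming a generous 50 mL sample, each equilibrated 5 L dialysis dilutes small solutes about a hundredfold, so three changes bring 7.5 M down to roughly micromolar levels. Cation exchange, further dialysis and dilution into the assay reduce it again, and likewise remove imidazole, free nickel and elution salt. A contaminating host protein would have to survive two different purifications and kill at a small fraction of 0.25 µM, which is unlikely.

The histidine tag remains attached, but its side chains have a pKa near 6 and are almost uncharged at pH 8. It therefore adds little to the strongly cationic character of CCL28, whose basic C-terminal region offers a much more plausible means of attacking bacterial membranes.

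The assay buffer does limit the scope of the finding. Very low ionic strength favours electrostatic binding, and physiological salt may weaken the effect considerably. The buffer control accounts for any loss of viability caused by the dilute medium alone.

The reasonable conclusion is that recombinant bovine CCL28 has antibacterial activity against this E. coli strain, reducing viable counts by about 90% at 0.25 µM under low-salt conditions. The result does not establish native folding or equal potency in milk or tissue.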